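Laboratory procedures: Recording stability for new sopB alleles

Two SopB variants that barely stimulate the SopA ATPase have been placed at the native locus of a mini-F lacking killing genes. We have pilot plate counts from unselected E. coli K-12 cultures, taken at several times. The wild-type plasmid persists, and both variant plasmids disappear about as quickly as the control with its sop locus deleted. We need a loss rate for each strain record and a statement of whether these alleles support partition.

1. Measure loss directly in the existing constructs, beside wild type and the deletion control. Having partition genes next to their centromere can conceal a defect, which matters when a biochemically weak mutant looks nearly stable. That situation calls for supplying the operon from a second plasmid. These variants already disappear at about the partition-free rate, so nothing is being concealed and rebuilding them would add little.

2. Start several independent cultures under selection, wash out the antibiotic and plate immediately. This gives the starting carrier fraction, F₀, which can be below one for an unstable plasmid.

3. Continue growth without selection and sample every few generations. At 5% loss per generation, half the carrier fraction is gone in about fourteen generations, so late samples may contain too few carriers to count well.

4. Plate on nonselective agar, then patch colonies onto selective agar to obtain Fₙ. Work out the number of generations, n, from viable counts and dilutions, since equal times need not mean equal growth.

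5. Compute L = 1 − (Fₙ/F₀)^(1/n) for each culture. Record the mean, the spread and the ratio to wild type, with the deletion rate alongside. That rate is the ceiling for simple partition failure, so small differences near it should not be used to order the variants.

6. Check protein levels and plasmid copy number against wild type, because a missing protein or a scarcer plasmid also raises loss. If the record will name ATPase stimulation as the cause, confirm that DNA binding, SopA binding and self-association are intact.

7. If the replicates agree with the pilot, enter both alleles as giving little or no partition function at the native locus. The ordinary reading is sound here, and the measured rates describe these plasmids under the stated growth conditions.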